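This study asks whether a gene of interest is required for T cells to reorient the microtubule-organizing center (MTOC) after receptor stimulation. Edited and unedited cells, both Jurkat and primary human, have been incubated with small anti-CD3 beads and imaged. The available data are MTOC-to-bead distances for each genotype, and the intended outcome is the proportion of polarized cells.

Jurkat polarization will be measured afresh on flat stimulatory glass, because these cells can efficiently engulf beads, producing short distances without a surface synapse. A positive cell must show its MTOC centered and at the glass in xz and yz views.

Primary cells can also internalize beads, so their uptake will be counted in membrane-stained z-stacks. Only confirmed external beads will be scored. If uptake is common, these cells will also move to glass, since exclusions could leave a biased subset. Unverified distances will be reported as proximity that may reflect engulfment.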